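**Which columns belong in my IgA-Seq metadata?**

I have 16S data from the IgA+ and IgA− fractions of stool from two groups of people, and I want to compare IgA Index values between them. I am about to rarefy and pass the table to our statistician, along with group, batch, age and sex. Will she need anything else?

**Best answer:** Each sample's fractions become separate libraries, which often yield unequal read totals. That inequality can influence the index even after rarefying, imitating or hiding a group difference.

Add rel_depth = log2(IgA+ reads / IgA− reads) now, from the raw totals. Its typical influence is not established, so have her plot it by group, test it by PERMANOVA on Euclidean distances between index profiles, and fit each taxon with index ~ group + rel_depth + batch + age + sex. Report unadjusted results too. If the groups scarcely overlap in rel_depth, resequence or acknowledge confounding.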